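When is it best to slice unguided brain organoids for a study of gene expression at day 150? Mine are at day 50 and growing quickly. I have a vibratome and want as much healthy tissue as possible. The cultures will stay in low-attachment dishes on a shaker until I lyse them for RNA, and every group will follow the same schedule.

**Accepted answer:** Cutting long before use gives tissue time to settle into a different state, so ask whether your endpoint depends on what changes. Slices that float for days or weeks can lose their ability to stick to coated glass, possibly as the cut face heals. People growing neurites on coverslips therefore cut on plating day and tolerate a dead core.

Your slices may well become less sticky too. But they go from suspension straight into lysis buffer, so none can be lost through failure to attach.

Slice early, as is usual for limiting necrosis. Shortening the distance that oxygen and nutrients must travel protects the interior, and you can keep the slices floating until harvest.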